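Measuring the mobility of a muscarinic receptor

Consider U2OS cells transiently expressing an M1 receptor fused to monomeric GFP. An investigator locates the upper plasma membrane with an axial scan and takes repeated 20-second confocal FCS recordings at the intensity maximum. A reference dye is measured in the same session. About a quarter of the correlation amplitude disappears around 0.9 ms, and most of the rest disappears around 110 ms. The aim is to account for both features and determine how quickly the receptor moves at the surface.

A confocal focus is roughly 2 µm long, whereas the plasma membrane is only about 10 nm thick. The recording therefore includes tagged receptor on membranes within the cell. Its diffusion can produce a millisecond decay even when no free GFP exists. Assigning that decay to blinking exaggerates the dark fraction and credits internal molecules to the surface.

Work through the following steps on a few cells before fitting the whole set.

1. Fix the lateral radius w₀ and axial-to-lateral ratio s from the reference dye.

2. Fit G(τ) = (1/N)·[1 − T + T·exp(−τ/τT)]·[(1 − f)/(1 + τ/τslow) + f/((1 + τ/τfast)·√(1 + τ/(s²·τfast)))] + G∞. N denotes the apparent particle number, T the dark fraction, f the fast amplitude fraction, and G∞ the offset. Begin with τT at 5–10 µs and hold it well below τfast.

3. Refit with an exponential in place of fast diffusion, and compare weighted residuals. Adjusted R² does not reliably distinguish the models.

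4. Record again with twice the pinhole diameter. This is the most direct test, because a larger volume prolongs transits but hardly affects photophysics. A fast time that ignores the volume should be assigned to photophysics.

5. Move the focus toward the cytoplasm. An internal source increases f without changing either diffusion coefficient.

6. Where feasible, use a version of the receptor labeled with a membrane-impermeant dye. Most of the fast amplitude should disappear.

7. Blot cytosolic and membrane fractions for GFP. Finding only full-length protein, confined to the membrane fraction, argues against cleaved tag.

8. Calculate D = w₀²/(4τD) for each diffusion time. Expect around 0.1 µm²/s at the surface and roughly 3–20 µm²/s inside.

Report the faster component as "fast intracellular diffusion." Transport vesicles are an unproven carrier, and these coefficients are high for their size. The value of f is a fraction of molecules only if both species are equally bright. Support for this assignment is limited to transiently expressed adrenergic receptors, so repeat the checks for each new protein, tag position, or stable line.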